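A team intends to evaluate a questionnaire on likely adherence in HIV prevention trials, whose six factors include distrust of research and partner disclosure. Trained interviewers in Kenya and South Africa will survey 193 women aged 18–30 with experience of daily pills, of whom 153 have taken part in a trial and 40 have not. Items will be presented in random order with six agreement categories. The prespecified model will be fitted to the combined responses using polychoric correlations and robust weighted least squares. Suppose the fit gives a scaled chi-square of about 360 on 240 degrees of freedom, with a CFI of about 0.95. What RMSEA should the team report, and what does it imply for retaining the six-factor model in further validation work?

The RMSEA follows from the excess of chi-square over its degrees of freedom. Here that excess is 360 − 240 = 120, and the denominator is 240 × 192 = 46,080. The square root of their ratio is 0.051, and using 193 instead of 192 makes no practical difference.

If the model later failed despite these reassuring indices, one step hidden from them would be the pooling. Women without trial experience might interpret items about research distrust differently, and a combined fit cannot demonstrate equivalence. However, they make up only about a fifth of the sample, and all participants share experience of daily pills. Differences in average distrust would largely appear as factor variation. Overturning the overall structure would require markedly different relationships across many items, which nothing described suggests. Modest differences on a few items are more plausible, and 40 women are too few for a dependable separate ordinal model.

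Another possibility is that the estimator flatters the fit, since robust weighted least squares indices can look better than the maximum likelihood indices behind conventional cutoffs. This argues against treating 0.05 as a sharp boundary. The estimator nevertheless suits six-category items, the model was prespecified, and the decision is only whether to continue validation. Serious local misfit would also be visible in the residual correlations.

The team should report an RMSEA of about 0.051, with a 90% confidence interval of roughly 0.04 to 0.06, taking the exact limits from the software. The chi-square rejects exact fit (p < 0.001), but the RMSEA and the CFI of about 0.95 indicate good approximate fit and support retaining the six-factor model. Further validation can then test equivalence across trial experience and country, and whether scores predict measured adherence.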